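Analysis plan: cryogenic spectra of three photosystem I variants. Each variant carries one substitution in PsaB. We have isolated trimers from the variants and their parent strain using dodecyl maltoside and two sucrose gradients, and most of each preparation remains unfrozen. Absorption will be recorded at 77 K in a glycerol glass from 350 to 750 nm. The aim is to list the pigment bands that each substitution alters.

Photosystem I preparations can retain unequal amounts of loose carotenoid after two gradients, so direct subtraction can show false mutation effects at 350–520 nm at any temperature. We will therefore measure aliquots, run all four remaining samples through another gentle sucrose gradient, and measure again identically. After scaling each spectrum's 550–750 nm area to its chlorophyll count, we will overlay the earlier and later variant-minus-parent curves. Only unchanged features exceeding the variation among parent preparations will be listed. Carotenoid bands that vanish while the red difference holds will be attributed to carryover.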